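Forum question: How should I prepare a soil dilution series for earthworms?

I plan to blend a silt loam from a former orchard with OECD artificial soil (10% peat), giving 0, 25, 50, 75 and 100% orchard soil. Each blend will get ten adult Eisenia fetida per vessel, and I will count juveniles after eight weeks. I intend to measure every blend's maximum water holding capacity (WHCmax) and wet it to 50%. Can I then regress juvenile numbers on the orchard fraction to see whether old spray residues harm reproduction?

Best answer: That regression could blame residues for what is partly a moisture gradient. Blending changes the pores, so 50% of WHCmax will not give the same suction, meaning how tightly water is held, along your series. Artificial soil reaches pF 1.6 (−40 hPa) at about 55% of WHCmax, whereas natural soils can need roughly 65–80%. Expect water to become less available as the orchard share rises.

Set every blend to pF 1.6 instead.

1. Pack each sieved blend as you will in the vessels. Measure dry bulk density and water retention in triplicate, from pF 0 to at least 2.5.
2. Fit a van Genuchten curve to each, switching to a bimodal curve if the fit is poor.
3. Read the volumetric water content at pF 1.6, multiply by water density and divide by dry bulk density. This gives grams of water per gram of dry soil. Use it even if it exceeds 60% of WHCmax.
4. Mix the blends while air-dry or slightly moist, then wet each vessel separately to limit compaction. Count water already present, and any dosing solution, toward the total.
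5. Check worm-free vessels after two days, and keep water content within 10% of the target value.

E. fetida gives valid controls at this suction in artificial soil and in natural soils from loamy sand to silty clay loam. Expect the same of your blends, but confirm it with an uncontaminated soil of similar texture. High suction suppresses reproduction in other earthworms, though whether it does so in E. fetida under the usual moisture rule is unsettled, so don't count on extra juveniles.

Your blends will still differ in pH and organic matter, and a downward slope alone won't convict the residues. You can remove suction from the list of explanations, however, so give each blend its own pF 1.6 target before running the series.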